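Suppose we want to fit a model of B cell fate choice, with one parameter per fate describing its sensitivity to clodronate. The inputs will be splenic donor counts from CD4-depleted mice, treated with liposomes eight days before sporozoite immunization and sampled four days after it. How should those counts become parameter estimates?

Write a subset's count as N = B × f, where B is the spleen's total B cell number and f is the subset's share. Comparing treated with control spleens gives:

N(treated)/N(control) = [B(treated)/B(control)] × [f(treated)/f(control)].

Fitting the raw ratio therefore loads the same pool factor into every fate parameter. If that factor were 0.3, a count ratio of 0.3 would mean an unchanged share, while 0.06 would mean a further fivefold reduction.

Under this protocol the pool factor can be far below one, and the share drops detectably only for plasmablasts. Laboratories disagree on the pool effect, so obtain B by bead counting and publish it with the fit.

When B falls, compute 100 × N ÷ B for every subset in every mouse. Reading this as priming assumes that donor cells track the pool even without antigen, which remains unproven. Test that by comparing donor frequencies in three or four unimmunized recipients per treatment. If those agree, give the model a separate pool term and fit the fate parameters to the normalized values.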